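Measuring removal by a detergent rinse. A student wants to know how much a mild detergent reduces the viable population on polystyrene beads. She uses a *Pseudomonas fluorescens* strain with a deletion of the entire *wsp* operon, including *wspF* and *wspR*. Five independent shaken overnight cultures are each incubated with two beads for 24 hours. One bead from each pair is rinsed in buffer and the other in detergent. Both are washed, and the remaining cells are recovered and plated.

The usual approach is to count all colonies as one population. Its flaw appears with wrinkly strains, in which loss of WspF leaves WspR driving costly matrix production. Smooth derivatives can then spread during culture, making the total an overestimate of wrinkly cells. This student's strain, however, also lacks WspR. The pathway cannot drive overproduction, so there is no such burden for a suppressor to relieve, and a single count is appropriate.

She should select plates bearing roughly 30–300 colonies and calculate colony-forming units (CFU) as follows:

CFU per bead = colonies × dilution factor × recovery volume / plated volume.

For each pair of beads, the log reduction is log10(CFU after buffer / CFU after detergent). The five cultures supply five independent values, which she should present with their mean and confidence interval. Rinse duration and recovery technique must match between treatments. The result describes the loss of recoverable, viable cells from the bead, whether the detergent detached them or killed them.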